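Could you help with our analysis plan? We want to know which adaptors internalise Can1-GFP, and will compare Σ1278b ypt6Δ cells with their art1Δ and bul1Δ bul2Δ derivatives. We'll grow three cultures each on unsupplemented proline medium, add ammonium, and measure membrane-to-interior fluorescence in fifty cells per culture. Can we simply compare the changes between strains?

Judging deletions by an endpoint can fail when something else delivers that endpoint. A plant immune receptor, for instance, can still associate with its target after losing its recognition domain, because the remainder holds on.

Proline-grown yeast have such a problem: cycloheximide somehow internalises Can1 without Art1 or Bul1/2, which is why that drug is best used on cells grown in ammonium without Can1 substrates. But masking needs an active alternative, and your stimulus is ammonium, whose effect depends on Bul1/2. Your ypt6Δ background also keeps internalised Can1 from returning.

So go ahead. Average the ratios within each culture, divide by the untreated value, and compare strains with cultures as your replicates.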